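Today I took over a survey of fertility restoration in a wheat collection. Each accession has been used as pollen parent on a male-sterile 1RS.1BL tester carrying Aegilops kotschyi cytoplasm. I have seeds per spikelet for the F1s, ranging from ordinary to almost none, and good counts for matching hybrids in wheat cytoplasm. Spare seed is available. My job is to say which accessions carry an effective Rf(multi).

A single copy of 1BS can leave an F1 almost sterile and still restore normally one backcross later. That means I can accept the high counts as restoration, but the low ones settle nothing. Do the wheat-cytoplasm hybrids help? They tell me the failure depends on the cytoplasm, without telling me which chromosome is responsible.

So I need another generation. I'll resow the poorly setting F1s and pollinate them with the 1RS.1BL maintainer, which preserves the cytoplasm and introduces no other 1BS. Markers should identify about half the seedlings as 1B + 1RS.1BL. I'll bag those and count each plant separately, with a single-dose restorer, the sterile tester and wheat-cytoplasm controls nearby. My benchmark is roughly 2 seeds per spikelet, since one dose gives only two thirds of full set.

An F2 would be no shortcut, because pollen without the restorer competes badly and distorts the ratios.

I expect recovery, but few accessions support that expectation and the cause is unknown. Anything still sterile gets additional backcrosses and a different tester before I label it nonrestoring.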